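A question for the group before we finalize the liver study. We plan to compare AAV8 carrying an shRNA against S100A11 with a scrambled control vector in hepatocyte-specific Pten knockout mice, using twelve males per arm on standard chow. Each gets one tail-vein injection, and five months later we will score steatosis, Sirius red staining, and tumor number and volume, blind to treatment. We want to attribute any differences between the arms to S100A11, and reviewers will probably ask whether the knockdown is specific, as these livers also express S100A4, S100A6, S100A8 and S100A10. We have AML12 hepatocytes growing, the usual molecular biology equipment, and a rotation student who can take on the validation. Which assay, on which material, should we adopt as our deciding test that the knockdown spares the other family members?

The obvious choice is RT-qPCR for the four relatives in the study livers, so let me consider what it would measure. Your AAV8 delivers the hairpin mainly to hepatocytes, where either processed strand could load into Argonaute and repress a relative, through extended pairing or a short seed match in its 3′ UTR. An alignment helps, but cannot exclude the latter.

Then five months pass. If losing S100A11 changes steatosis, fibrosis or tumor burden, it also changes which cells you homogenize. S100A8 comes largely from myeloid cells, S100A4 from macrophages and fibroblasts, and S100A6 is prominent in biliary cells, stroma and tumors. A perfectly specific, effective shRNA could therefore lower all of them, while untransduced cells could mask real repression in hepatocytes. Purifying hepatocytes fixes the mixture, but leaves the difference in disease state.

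The opposite result needs examining too, because four unchanged transcripts are what you would show reviewers as proof. A hairpin can reduce translation with little loss of RNA, and a protein's lifetime can change without its message changing. Flat qPCR results would therefore leave the claim open.

I could not predict from your design that any relative actually escapes detection this way. There is some experimental evidence that S100A10 does. Its protein can decline in Pten-deficient liver after a month or more of S100A11 silencing, even with normal mRNA, while a few days of silencing in culture reveals nothing. Why this happens, and how widely, is unsettled.

Your deciding test should be western blotting with paralog-specific antibodies on treated and scrambled-control livers, covering S100A11 and the four relatives in all twelve mice per arm at five months. Use comparable nontumor tissue, with immunostained sections to show whether a change lies in hepatocytes or in the surrounding cells. If S100A10 protein is reduced, you cannot call it spared, and you should follow up with an S100A10-only knockdown group before assigning the phenotype to S100A11 alone. Laboratories disagree on whether losing S100A10 improves or worsens steatosis, so the direction has to come from your own model.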